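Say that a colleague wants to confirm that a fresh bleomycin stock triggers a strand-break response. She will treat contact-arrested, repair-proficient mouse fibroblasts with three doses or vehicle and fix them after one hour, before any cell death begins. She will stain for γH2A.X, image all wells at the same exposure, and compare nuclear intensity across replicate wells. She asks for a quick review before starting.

Her plan is sound. γH2A.X can mislead as a damage gauge in proliferating T cells lacking Apex1, where it may fall as abasic sites build up, although labs differ and people studying those cells should check the direction.

Her fibroblasts aren't dividing, their repair is intact, and none will have died by fixation. She is also asking about signaling at strand breaks, which this stain detects well. She should run the experiment as written, subtract the vehicle baseline, and take a dose-dependent rise as confirmation that the stock triggers the response.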